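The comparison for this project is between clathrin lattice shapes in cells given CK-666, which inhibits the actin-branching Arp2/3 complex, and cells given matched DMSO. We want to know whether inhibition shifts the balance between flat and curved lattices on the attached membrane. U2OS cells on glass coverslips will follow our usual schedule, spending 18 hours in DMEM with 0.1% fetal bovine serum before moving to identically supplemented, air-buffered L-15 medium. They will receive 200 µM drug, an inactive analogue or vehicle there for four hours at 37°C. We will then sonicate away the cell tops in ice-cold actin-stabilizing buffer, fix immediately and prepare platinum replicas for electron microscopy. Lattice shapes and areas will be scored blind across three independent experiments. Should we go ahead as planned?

Eighteen hours in low serum could change the lattices before any drug arrives, since flat lattices respond to growth factor signaling and integrin adhesion. However, every group shares that history, and keeping the same supplement in L-15 avoids a sudden serum stimulus at treatment. L-15 also holds its pH in air. Your schedule may set the starting balance of shapes, but it should not create a difference between groups.

The dose is high, and with so little serum protein to bind it, most of the CK-666 will be free. That favors sustained inhibition while raising the possibility of nonspecific effects. Still, 200 µM is within the range used in cells, and the inactive analogue provides a reasonable check on general chemical stress. Coated pits turn over in about a minute or two, so four hours allows many rounds of assembly and gives longer-lived plaques time to respond.

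CK-666 is reversible, so I also considered whether its effect could disappear once the cells enter the unroofing buffer. Recovery would require new actin branching and coat remodeling. Cold greatly slows both, sonication washes away the soluble actin, Arp2/3 and ATP, and immediate fixation leaves very little time for either process. The shapes should therefore reflect the treated state.

Sonication discards the cell tops and free vesicles, and it may remove some deeply invaginated pits. The first two lie outside your question about the attached membrane. Losing pits would mislead you mainly if the loss differed substantially between treatments, but they remain joined to the membrane by their necks, and nothing here points to a large selective loss. Platinum replicas distinguish flat sheets from domes and pits well, while blind scoring across independent experiments protects the borderline calls.

Yes, go ahead as planned. I am reasonably confident that none of these possibilities undermines the comparison, and that your design can show whether inhibition shifts the balance between flat and curved lattices under these culture conditions.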